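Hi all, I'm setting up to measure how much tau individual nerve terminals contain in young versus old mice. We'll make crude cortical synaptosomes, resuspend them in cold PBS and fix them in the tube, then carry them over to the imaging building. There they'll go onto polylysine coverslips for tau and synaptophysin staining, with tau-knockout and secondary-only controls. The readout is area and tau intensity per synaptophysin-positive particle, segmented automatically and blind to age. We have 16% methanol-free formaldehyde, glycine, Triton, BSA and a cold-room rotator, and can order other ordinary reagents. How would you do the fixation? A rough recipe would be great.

A synaptosome leaves the last spin pressed against other terminals, myelin and mitochondria. Resuspending it in PBS screens the surface charge that helps keep these particles apart, so some neighbours never separate and others stick while the tube waits. Formaldehyde then makes those contacts permanent. Rotation brings more collisions, and spinning out the fixative packs everything together again. What reaches the coverslip may be three terminals that the software scores as one large, tau-rich particle.

That risk bears directly on both readouts. Knockout and secondary-only controls address staining specificity, and blinding prevents biased scoring, but none separates a clump. If old cortex yields more myelin and debris, clumping could even look like an age effect. Leakage of soluble tau is a smaller worry, since resealed terminals should retain it while cold, isotonic and free of detergent. They can therefore afford a short wait to attach to glass, where they will be held apart during fixation.

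For the recipe, gently resuspend the pellet in cold 0.32 M sucrose with 5 mM HEPES, pH 7.4, avoiding Tris because it reacts with formaldehyde. Dilute both ages to the same protein concentration, starting around 10 to 20 µg/ml. Put 0.5 ml over each polylysine coverslip in a 24-well plate and spin at about 1,500 g for 20 minutes at 4°C. Gently add an equal volume of 8% formaldehyde in buffered sucrose, giving 4%, and leave for 15 minutes at room temperature. Replace with 100 mM glycine in PBS for ten minutes, then wash three times without letting the glass dry. For staining, use 0.1% Triton for ten minutes and block in 3% BSA.

On the first preparation, plate a fourfold dilution too. If its particles are smaller or less often lobed, crowding is merging neighbours, and you should use the lower loading throughout. Do the attachment and fixation in your own lab, then carry the coverslips to the imaging building under PBS.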